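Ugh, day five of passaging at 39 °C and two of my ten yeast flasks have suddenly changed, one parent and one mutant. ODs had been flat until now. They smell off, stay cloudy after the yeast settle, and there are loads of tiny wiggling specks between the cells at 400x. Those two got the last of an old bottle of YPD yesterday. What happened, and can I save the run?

That is almost certainly bacterial contamination, most likely from the old YPD. Tiny specks can be jiggling debris, but with the smell, lingering cloudiness and shared bottle, there's little doubt. You can very probably save the run.

Autoclave the two cultures and the bottle, and exclude their readings since yesterday's transfer. Check the other eight under the microscope, freeze a sample of each in 15% glycerol at -80 °C, and carry on with fresh medium. Incubate an uninoculated flask alongside them to confirm it's sterile.

Restart the two lines from their last clean samples, such as glycerol stocks or earlier flasks in the fridge, and record that they're a few transfers behind. If you have neither and need those lines, plate them before autoclaving on YPD with about 50 µg/mL chloramphenicol and grow at 30 °C for two days. Pool plenty of yeast colonies to keep their diversity, then check that they stay clean without antibiotic.

That rescue adds a bottleneck and a break from the heat, so flag those lines in the analysis. If this is simply a comparison of parent and mutant and you still have four of each, I'd drop the two and finish with eight.

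From here, aliquot the YPD for single use and refrigerate each day's cultures until the next ones look clean.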